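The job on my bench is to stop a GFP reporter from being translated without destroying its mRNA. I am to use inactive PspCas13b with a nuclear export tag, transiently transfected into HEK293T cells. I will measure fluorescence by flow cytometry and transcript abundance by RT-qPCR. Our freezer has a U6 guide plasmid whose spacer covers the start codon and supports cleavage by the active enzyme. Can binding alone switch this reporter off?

That freezer plasmid is tempting, but cleavage does not guarantee blocking. With inactive Cas13b, a U6 guide can fail to stop translation even though its spacer works for cutting. On other targets it represses, only less strongly. If my cells stayed green, I could wrongly conclude that binding is not enough.

Guides expressed from U1 block reporter translation better with PspCas13b, which is exactly my setup. My best guess at the reason is that U6 guides are held in the nucleus, as they are with CasRx.

So I will keep the start-codon site and change how its guide is made. I need around 400 bp of the human U1 promoter, adenosine in the first transcribed position, and then my 30-nucleotide spacer and direct repeat where the snRNA body used to be. No Sm site or stem-loop 4 should survive. The original downstream region and 3′ box stay.

I will run that construct beside a non-targeting U1 guide in replicate, and call it blocking if fluorescence falls while the mRNA level holds.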